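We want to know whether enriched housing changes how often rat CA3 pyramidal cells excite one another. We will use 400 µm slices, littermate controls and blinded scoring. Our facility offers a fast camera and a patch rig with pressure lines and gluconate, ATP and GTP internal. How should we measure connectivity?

Best answer: One option exposes both groups' synapses to the measuring solution. A probe that acts on living cells moves every baseline, and can bury a difference. An actin reporter, for instance, can partly correct a yeast mutant's shape, possibly concealing a supplement's benefit. Here, pipette fluid could push both groups towards zero, making housing look irrelevant.

Patching can mask CA3 connections, possibly through spilled ATP and GTP, yielding 1% or less where nucleotide-free pipettes or voltage imaging find 4–5%. Evidence is limited, so first interleave standard and ATP/GTP-free internals in separate slices, about 500 directions each, before blaming biology or cut axons. If omission reveals more connections, use that solution for both groups, monitor rundown, and cross-check by voltage imaging.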